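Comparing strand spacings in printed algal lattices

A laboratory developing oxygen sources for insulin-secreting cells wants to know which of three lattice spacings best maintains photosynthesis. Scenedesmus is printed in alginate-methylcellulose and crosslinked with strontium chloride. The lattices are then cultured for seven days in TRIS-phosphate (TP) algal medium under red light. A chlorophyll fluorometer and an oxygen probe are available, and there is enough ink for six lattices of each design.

The handling of a fresh print depends on where it goes next. Scenedesmus moved directly from a strontium bath into RPMI-based medium can die over several days, and for that transfer it first needs five minutes in TP. These lattices, however, go into TP and remain there. A separate soak would add nothing, and the ordinary procedure is correct.

1. Print all three designs from one batch of ink, using the same ink volume per lattice, so that starting cell numbers are comparable.
2. Crosslink each lattice for ten minutes in 70 mM SrCl₂. Stagger the starts if necessary to keep exposure equal.
3. Remove the bath and add enough TP to cover the lattice, using the same volume in every well.
4. Incubate at the strain's usual growth temperature under red light of 590–660 nm, at about 100 µmol photons/m²/s. Distribute the designs across the plate so that uneven lighting does not favour one.
5. On days one, four and seven, photograph the lattices and note greening and any broken strands.
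6. On the same days, record steady fluorescence in the light, F, and the maximum during a saturating pulse, Fm′. Calculate photosynthetic yield as Y(II) = (Fm′ − F)/Fm′. Keep the illumination and probe position constant.
7. Measure dissolved oxygen at a fixed interval after a medium change. Yield describes how efficiently absorbed light is used, so lattices with similar yields may still release different amounts of oxygen.
8. Compare the designs with each lattice counted as one replicate, and confirm the ranking with a fresh batch of ink.

Choose the spacing that holds its shape while sustaining yield and oxygen output through day seven. The result describes performance in TP, which is the condition the laboratory set out to examine.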